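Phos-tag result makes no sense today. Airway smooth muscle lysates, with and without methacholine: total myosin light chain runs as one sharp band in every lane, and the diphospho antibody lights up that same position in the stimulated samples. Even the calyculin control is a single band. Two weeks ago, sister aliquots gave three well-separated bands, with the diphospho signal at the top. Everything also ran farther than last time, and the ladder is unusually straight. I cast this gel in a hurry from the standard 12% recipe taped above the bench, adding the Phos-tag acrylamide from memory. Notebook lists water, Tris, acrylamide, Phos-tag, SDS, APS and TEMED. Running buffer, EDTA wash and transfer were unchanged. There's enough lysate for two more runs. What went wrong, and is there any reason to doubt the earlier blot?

You most likely left out the MnCl2, which isn't in your notebook list. Phos-tag needs bound metal to hold back phosphoproteins, so without it you have an ordinary gel. That explains the single band containing the diphospho signal, the faster migration and the straight ladder, since active Phos-tag gels often distort prestained markers.

Nothing here casts doubt on the earlier blot. Three bands with diphospho on top is the expected pattern, and today's signal shows that the phosphate survived storage.

For the next run:

1. Recast with your previous Phos-tag concentration and twice that molarity of MnCl2. For a typical 50 µM gel, 10 ml of resolving mix takes 100 µl each of 5 mM Phos-tag and 10 mM MnCl2, added before APS and TEMED. Replace the manganese stock if it is brown.
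2. Cast two gels together and test one with alpha-casein, with and without phosphatase treatment. A clear shift by Coomassie confirms the batch without costing lysate. If there is none, check the Phos-tag amount and stock.
3. Run your samples on the second gel, leaving a lane of sample buffer between them and the ladder, which may contain EDTA. Keep your usual EDTA wash and transfer.

Tape a separate Phos-tag recipe above the bench, with the manganese on its own line.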